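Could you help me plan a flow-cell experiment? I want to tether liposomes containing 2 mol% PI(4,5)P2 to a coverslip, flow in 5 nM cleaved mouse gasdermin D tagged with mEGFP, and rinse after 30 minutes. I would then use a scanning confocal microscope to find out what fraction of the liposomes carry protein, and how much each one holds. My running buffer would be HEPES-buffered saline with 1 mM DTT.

Make the buffer for diluting and incubating the protein without DTT or any other reductant. On washed flat bilayers with 1 mol% PI(4,5)P2, 1 mM DTT cuts the number of spots formed by 2 nM cleaved mouse protein. If that happens in your flow cell, you will score liposomes as empty because of your buffer. The loss hasn't been established for your liposomes or concentration, and it isn't consistent across labs, so use the first session to check it.

Prepare one cleaved batch at 5 nM and split it. Hold both portions for 30 minutes at equal pH, one with 1 mM DTT, then load them into separate channels carrying the same liposomes. Put uncleaved protein in a third channel to measure background.

Count protein spots per area first, allowing for dilution and liposome coverage. Only then work out occupancy and protein per liposome, since bright surviving spots can distract you from missing ones.

Unless the DTT channel clearly exceeds background and gives spots at least as numerous and bright as the untreated channel, run the whole series without reductant.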